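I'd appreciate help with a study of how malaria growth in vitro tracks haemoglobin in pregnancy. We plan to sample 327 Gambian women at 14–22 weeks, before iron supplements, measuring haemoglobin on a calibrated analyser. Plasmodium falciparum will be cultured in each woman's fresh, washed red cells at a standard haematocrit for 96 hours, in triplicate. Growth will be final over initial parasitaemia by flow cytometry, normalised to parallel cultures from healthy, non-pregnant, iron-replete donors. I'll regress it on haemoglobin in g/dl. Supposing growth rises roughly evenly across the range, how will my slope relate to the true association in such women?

Washing the cells and fixing the haematocrit means the assay compares how well each woman's red cells support growth, and the regression gives the average change per g/dl of haemoglobin. Anaemia cut-offs never enter that calculation. Categories could tell a different story if there were a threshold or a sharp bend, but with a roughly even rise they would only discard information.

Your slope should therefore be a good estimate of the true association in such women over the range sampled. Calibrated haemoglobin error is small beside the spread between women, so attenuation will be slight, while assay noise mainly widens the interval. Report percentage points of donor-relative growth per g/dl, with its 95% confidence interval.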